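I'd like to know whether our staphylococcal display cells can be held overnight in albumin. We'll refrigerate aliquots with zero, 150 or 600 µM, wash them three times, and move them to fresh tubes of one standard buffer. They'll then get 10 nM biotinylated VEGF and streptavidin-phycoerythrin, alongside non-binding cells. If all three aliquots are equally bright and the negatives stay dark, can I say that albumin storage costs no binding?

A supporting ingredient at that concentration always makes me check, because slight effects can become big ones when there is so much of it. Concentrated MES buffer can depress lipopeptide output from Bacillus cultures, possibly by itself or through an impurity. In display assays, concentrated albumin can inflate the signal of binders alone, so a level result might conceal a loss.

The suggested causes, crowding and reduced loss of target to plastic, are untested, but both need albumin in the tube where the cells meet the target. Yours will have been washed away, and even the tubes that it touched will be gone. All three aliquots bind VEGF under the same conditions.

So yes, take the comparison at face value. Within the scatter of your replicates, equal brightness means that cells held in albumin bind as well as cells held without it.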